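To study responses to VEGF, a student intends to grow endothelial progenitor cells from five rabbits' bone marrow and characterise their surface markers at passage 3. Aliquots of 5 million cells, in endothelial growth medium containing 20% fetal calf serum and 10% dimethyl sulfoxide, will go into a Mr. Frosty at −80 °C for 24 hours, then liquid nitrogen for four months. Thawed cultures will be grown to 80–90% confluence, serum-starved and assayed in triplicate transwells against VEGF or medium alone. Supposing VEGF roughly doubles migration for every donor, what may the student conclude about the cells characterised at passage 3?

The migration assay uses descendants of the characterised cells, so the question is whether banking changes the population. Dimethyl sulfoxide at 10% is about 1.4 M and harms cells during prolonged warm exposure, but it equilibrates within minutes and is readily washed out. A Mr. Frosty cools at roughly 1 °C per minute, so freezing finishes within a few hours of the 24 allowed. Four months in liquid nitrogen adds negligible deterioration. Thawing stress generally subsides within one to three days, comparable to or shorter than regrowth, and would also affect both transwell groups. It is an implausible source of a twofold VEGF response in five donors.

Selection or ageing during regrowth could matter more. At a rough recovery of 50–80%, each vial supplies 2.5–4 million founders, far too many for a random bottleneck. Replacing the losses takes at most about one doubling, and filling a few flasks perhaps one or two more. Even a contaminating population starting at 5% and surviving twice as well would reach only about 10%. Replacing the dominant cell type would require extreme selection or prolonged passaging, neither of which is suggested here.

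The comparison with medium alone also leaves room for proliferation to inflate counts. However, with doubling times of roughly one to two days, slower after starvation, a typical transwell incubation of several hours allows only about 10–20% growth, against the observed 100% increase.

The student may reasonably conclude that the passage 3 populations from all five rabbits yield VEGF-responsive cells, with migration roughly doubled after banking and regrowth. The cells were very probably responsive before freezing too. The measured twofold value should be reported for the thawed cultures, with their passage number, since fresh cells need not have shown exactly the same magnitude.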